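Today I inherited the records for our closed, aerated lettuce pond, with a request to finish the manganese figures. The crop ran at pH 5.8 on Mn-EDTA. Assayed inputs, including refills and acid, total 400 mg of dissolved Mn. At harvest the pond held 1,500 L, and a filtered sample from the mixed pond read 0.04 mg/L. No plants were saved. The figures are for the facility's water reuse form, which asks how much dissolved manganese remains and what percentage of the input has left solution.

Do I need plant samples for this? I would if I were reporting uptake. Manganese can disappear from solution without turning up in the crop, with the missing share running from none to over half, even under these chelate and pH conditions. Water data would then give me only a ceiling.

But the form asks about the water itself. Manganese has left solution whether it ends up in a leaf, on the liner or somewhere else, so its destination cannot change either answer. I have assayed inputs, a final volume and a filtered sample, which are the right measurements. Ordinary subtraction will do.

The dissolved amount remaining is 1,500 L × 0.04 mg/L = 60 mg. The amount that left solution is 400 − 60 = 340 mg, and 340 / 400 is 85%.

I will enter 60 mg remaining and 85% removed from solution, then attach the lab report and volume log. Neither figure needs an adjustment or a tissue analysis, so the form can go out today.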